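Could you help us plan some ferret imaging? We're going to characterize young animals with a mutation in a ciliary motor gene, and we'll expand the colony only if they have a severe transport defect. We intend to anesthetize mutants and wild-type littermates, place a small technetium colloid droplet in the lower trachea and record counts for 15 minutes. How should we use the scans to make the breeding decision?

Your counts will fall as tracer is carried away, and in ferrets breathing can contribute to that movement. In mice, it can make wholly immotile cilia look only mildly impaired. Live scans alone might therefore lead you to discard a useful line.

Reports of masking differ between groups, so begin by imaging normal ferrets and ones with microscopically confirmed ciliary failure, both breathing and euthanized. Keep your live protocol if the defective animals hardly clear.

If they clear well alive, or you cannot spare pilot animals, try postmortem imaging first. Deliver the droplet immediately after anesthetic overdose, maintain 37°C and start recording within about 30 seconds. Excluding the stomach, calculate 100 × (1 − remaining counts/initial counts) and fit the first five minutes.

If defective animals clear after death, look for droplet spread or residual beating. If controls slow sharply, correct cooling, delay or cannula injury, and abandon this approach if that fails.

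Avoid subtracting the live mutant rate, which could erase real ciliary transport. Expand the colony if euthanized mutants barely clear while euthanized littermates clear briskly.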